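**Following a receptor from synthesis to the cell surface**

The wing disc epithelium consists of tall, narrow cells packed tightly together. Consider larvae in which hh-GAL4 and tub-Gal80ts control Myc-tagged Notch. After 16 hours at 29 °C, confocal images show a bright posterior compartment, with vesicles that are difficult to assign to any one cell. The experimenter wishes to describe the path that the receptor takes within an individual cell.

Reduce the induction to two hours. Although one might expect a blank disc so early, Notch can already be detectable in scattered, solitary cells. Longer induction crowds the field and mixes old protein with new.

Take high-magnification stacks through the entire epithelium, because the protein initially occupies perinuclear endoplasmic reticulum puncta, identifiable with Calnexin. Return sibling larvae to 18 °C and fix them after one, two and four hours to follow it through Golgi, apical membrane and endosomes. These timings are approximate, so shorten the pulse if cells merge and extend it if none stain.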